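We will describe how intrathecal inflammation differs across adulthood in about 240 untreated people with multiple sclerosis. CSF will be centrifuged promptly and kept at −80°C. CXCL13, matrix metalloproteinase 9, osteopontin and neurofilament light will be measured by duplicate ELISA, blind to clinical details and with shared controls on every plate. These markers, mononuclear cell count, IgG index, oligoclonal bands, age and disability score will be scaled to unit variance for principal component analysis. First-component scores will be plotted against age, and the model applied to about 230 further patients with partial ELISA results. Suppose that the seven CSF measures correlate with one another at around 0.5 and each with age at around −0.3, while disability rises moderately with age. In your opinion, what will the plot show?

The first component responds to whatever variance your nine inputs share. Seven CSF measures correlating at 0.5 form a strong block with an eigenvalue of about 4, so the component will essentially be their average, accounting for a little under half the total variance.

My first concern is that age helps build the score you then plot against age, which could manufacture a trend. Consider what would happen if the CSF measures were unrelated to both age and disability. Those two would form their own component, with an eigenvalue of perhaps 1.4, far too small to displace the CSF block, and the plot would be nearly flat. With your correlations, a simple average of the seven standardised measures already correlates with age at about −0.4. Including age and disability raises the magnitude to roughly 0.5. The circularity therefore strengthens the trend modestly but does not create it.

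Neurofilament could hide some of the signal, since it reflects axonal injury and also rises with normal ageing. However, it is only one of seven measures, and you have stipulated that it falls with age here. For the further patients, filling in missing ELISAs using age would build in more of the trend, so their plot would be weaker evidence than the original 240.

I expect a clear decline in scores with age, with considerable scatter and a correlation of roughly −0.5, provided you orient the component so that higher means more inflammation, since its sign is arbitrary. That would reflect a real cross-sectional pattern of lower intrathecal inflammation in older patients, although it would not establish decline within individuals. For the effect size you report, use a component built from the CSF measures alone, which should give about −0.4.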